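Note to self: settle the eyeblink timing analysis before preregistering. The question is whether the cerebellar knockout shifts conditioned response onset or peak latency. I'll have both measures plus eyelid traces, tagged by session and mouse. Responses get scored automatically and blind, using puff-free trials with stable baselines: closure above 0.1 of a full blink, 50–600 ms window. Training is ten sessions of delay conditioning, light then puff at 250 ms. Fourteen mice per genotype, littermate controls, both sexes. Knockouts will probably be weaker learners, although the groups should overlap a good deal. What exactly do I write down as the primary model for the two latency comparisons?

Consider two puff-free trials with identical time courses, each starting to close at 100 ms and rising steadily to a peak at 250 ms. One reaches 0.8 of a full blink and crosses 0.1 at about 119 ms. The other reaches 0.2 and crosses at 175 ms. A threshold reports a 56 ms delay although only size changed. Even a detector based on departure from baseline tends to find shallow rises late. If knockouts learn less, a simple genotype comparison could manufacture a timing defect.

Peak latency escapes that particular geometry, but a small, flat response has a maximum more easily displaced by noise, and timing can itself change as learning proceeds. Trials also enter the dataset only after clearing 0.1, so weak learners contribute fewer responses, mostly from later sessions. Blind scoring cannot remove these effects, and session alone does not equate learning. Contamination by the reflex blink and by a drifting eyelid is already handled through puff-free trials and stable baselines.

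The traces supply amplitude, and the expected overlap means genotypes can be compared at similar response sizes without much extrapolation. Its relationship with latency may differ within and between mice, so both components belong in the model. Because amplitude is itself affected by genotype, the result describes timing at comparable response strength. It is not the knockout's total effect, and adjustment could absorb part of a real shift that accompanies weak learning.

Write down the following linear mixed model, fitted separately to onset and peak latency on scored response trials from all ten sessions: latency ~ genotype + sex + session + mouse mean amplitude + trial amplitude centered within mouse + (1 | mouse) + (1 | mouse:session), with session categorical. The primary test is the two-sided genotype coefficient, using Satterthwaite degrees of freedom and Holm correction across the two outcomes, reported in milliseconds with its confidence interval as the latency difference at matched amplitude.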